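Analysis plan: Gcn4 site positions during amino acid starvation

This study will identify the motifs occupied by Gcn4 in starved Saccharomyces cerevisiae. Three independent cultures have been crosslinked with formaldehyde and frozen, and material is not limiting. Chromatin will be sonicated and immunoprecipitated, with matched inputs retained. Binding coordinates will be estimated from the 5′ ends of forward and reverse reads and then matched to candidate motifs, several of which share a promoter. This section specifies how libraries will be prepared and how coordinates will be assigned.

All libraries will be made by ligating adapters to the sonicated ends, because this choice preserves the information used to locate sites. Sonicated fragments span the crosslink, placing forward 5′ ends to its left and reverse ends to its right. On-bead Tn5 tagmentation might seem to cut closer, but it can put both strands' ends on both sides, favor longer inserts and add sequence bias. Extra enzyme helps little, and correcting for the 9 bp duplication cannot restore separation. The evidence covers few factors and gives no general figure for the added error, so we will measure our own accuracy.

1. We will sonicate consistently toward short fragments, since the breakpoints set resolution.
2. After immunoprecipitation, we will elute, reverse crosslinks and purify. We will then end-repair, A-tail, attach adapters with T4 DNA ligase and index by PCR.
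3. We will remove adapter dimers while retaining short inserts, using a gel if necessary, and sequence paired-end to measure insert sizes.
4. In a pilot, we will plot each strand's 5′ ends around strong, isolated motifs in 200 bp and 2 kb windows, since narrow windows hide shoulders. We expect broad lobes up to roughly one insert length apart.
5. After subtracting background, we will calculate (forward ends left of the motif + reverse ends right of it)/(all ends in the window). Values near 1 indicate clean separation, and 0.5 indicates complete mixing.
6. We will estimate the lobe separation d, shift forward ends right and reverse ends left by d/2, smooth, and take the summits.
7. We will set the motif assignment tolerance from summit-to-motif distances and replicate agreement. Candidates closer together than this will be reported as unresolved.

Any existing tagmented data with mixed strands will be analyzed by fragment-coverage summits, with their error measured separately. Questions requiring near-base resolution will be reserved for ChIP-exo.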